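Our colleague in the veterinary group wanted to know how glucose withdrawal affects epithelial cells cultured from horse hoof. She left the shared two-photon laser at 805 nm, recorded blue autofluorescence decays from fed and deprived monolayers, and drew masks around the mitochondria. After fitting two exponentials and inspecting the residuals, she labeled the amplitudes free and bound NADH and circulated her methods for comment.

The labels are premature because these cells contain abundant keratin. It emits in the NADH band and decays in about 1.5 ns, so the slow component absorbs it without spoiling the residuals. Mitochondrial masks include it too. If keratin contributes a fraction k of the slow amplitude, her ratio is roughly (1 − k) times the true value, with k unknown.

The main repair is to retune the laser, since interference grows rapidly from around 780 nm. She should step from 725 to 810 nm using NADH, keratin, a mixture, the hoof cells and equine fibroblasts. Lengthening toward 1.5 ns in hoof cells but not fibroblasts would point to keratin. She should then repeat both conditions at one setting within 720–750 nm, below that increase, collecting at 450–470 nm, and compare amplitude-weighted mean lifetimes.

Those lifetimes still include keratin, so she needs an immunoblot to see whether glucose withdrawal changes its abundance. Keratin 5 knockdown with a non-targeting control can also reveal interference, though it cannot quantify k. Hoof cells may differ from better-characterized cultures, which makes her own sweep essential.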